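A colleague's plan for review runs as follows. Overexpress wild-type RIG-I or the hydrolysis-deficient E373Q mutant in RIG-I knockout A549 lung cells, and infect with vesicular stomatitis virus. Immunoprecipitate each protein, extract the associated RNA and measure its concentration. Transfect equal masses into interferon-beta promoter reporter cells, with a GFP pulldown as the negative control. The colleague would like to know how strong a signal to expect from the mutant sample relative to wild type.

Most people would scale by yield, predicting half the signal if the mutant recovers twice the RNA. That assumes unchanged viral capture, and the prediction fails in a related system. When E373Q is overexpressed in Sendai- or measles-infected knockout HEK 293T cells, it recovers around threefold more RNA, yet that RNA leaves an ISRE reporter near background at a dose where wild-type RNA works. Competition from host RNA is the probable cause, with suppressed infection and dilution also possible.

Your cells, virus and reporter all differ, so treat a blank result as a risk to check. I would make three additions:

1. Titrate wild-type RNA into uninfected-cell RNA at a fixed total mass. If the dilution matching the yield ratio stimulates and the mutant sample doesn't, dilution cannot be the whole explanation.
2. Combine the two pulldown RNAs to look for inhibition.
3. Run viral RT-qPCR on lysates and pulldowns, expressing the latter per recovered protein. Lower mutant lysate values suggest suppressed infection. Matching lysates with a lower mutant pulldown show reduced capture.

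Run this as a small pilot before committing to an expected effect size.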